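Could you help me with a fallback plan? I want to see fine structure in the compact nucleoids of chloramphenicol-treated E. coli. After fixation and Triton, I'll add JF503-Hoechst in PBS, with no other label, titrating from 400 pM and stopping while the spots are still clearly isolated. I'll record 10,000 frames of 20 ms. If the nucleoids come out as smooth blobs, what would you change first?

With DNA that compact, everyone thinks of overlapping emitters, but your titration already guards against them.

What you haven't tuned is the liquid, presumably because nothing in it has to make the molecules flash. It can still affect how many photons each flash delivers. The likely explanation is a change in the dye's surroundings, although that is unproven. In your case PBS gives weaker flashes, and the resulting position errors smooth over fine detail. You could end up reporting a featureless nucleoid when some of the smoothness comes from the measurement.

I would change the buffer first. JF503-Hoechst doesn't require a switching buffer, but it is brighter in Tris with cysteamine (MEA), and you can expect precision to move from around 18 nm to around 12. You may be reluctant to add a thiol, since thiols send many dyes dark. With this probe the binding events last about as long as in PBS, so that needn't stop you.

Mix 100 mM Tris, 100 mM MEA and 10 mM NaCl just before use, and only then adjust to pH 8.0. Don't simply add MEA to PBS, because the benefit is known only for the complete mixture. After recording in PBS, wash at least three times, restore the same probe concentration, and repeat on those cells without touching the settings. Compare photons per frame and nearest-neighbour precision on the unmerged data, confirm that events haven't shortened, and then merge consecutive localisations for your final image.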